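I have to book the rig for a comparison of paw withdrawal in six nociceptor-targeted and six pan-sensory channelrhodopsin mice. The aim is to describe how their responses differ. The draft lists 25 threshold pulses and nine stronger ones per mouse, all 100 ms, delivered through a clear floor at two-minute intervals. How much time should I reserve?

Before multiplying, I see that all 34 trials share one time course. Driving cells in unison can make different populations look similar, however thoroughly I vary the strength.

These lines diverge much more under gradual light, with pan-sensory mice varying widely from trial to trial, possibly because their touch fibers inhibit nociceptive signaling. Booking only the drafted 68 minutes per mouse would leave us understating the difference.

The schedule must hold ramps as well as pulses. I'll reserve a pilot session to set a common 15 s linear ramp that makes the faster line withdraw in 1–2 s. Then I'll add at least seven ramps per mouse, counterbalanced with pulses, making about 85 minutes each, plus habituation. Those repeats are needed because I'll compare each animal's coefficient of variation as well as its median latency.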